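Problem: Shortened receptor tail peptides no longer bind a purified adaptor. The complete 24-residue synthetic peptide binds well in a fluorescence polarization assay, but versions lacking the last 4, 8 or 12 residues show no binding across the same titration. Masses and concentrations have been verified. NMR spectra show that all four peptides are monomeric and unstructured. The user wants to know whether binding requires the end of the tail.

Accept the straightforward reading. Nested truncations become ambiguous when they cut into a fold and leave a remnant that disables the rest. In that case, removing the whole region can restore function, so the remainder must be tested alone. These peptides are unstructured, and there is no fold to leave half broken. Report that binding in this assay depends on the last four residues or the native terminus they provide. Then substitute alanine at those positions in the complete peptide and repeat the titration to identify the important side chains.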